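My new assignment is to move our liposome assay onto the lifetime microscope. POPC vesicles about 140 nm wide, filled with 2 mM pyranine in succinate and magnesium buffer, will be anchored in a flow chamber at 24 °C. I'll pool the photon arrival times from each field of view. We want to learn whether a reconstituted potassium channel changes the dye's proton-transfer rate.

The focal volume is much larger than a vesicle, so imaging won't exclude surrounding dye, and that dye hides the slower decay inside. I'll use G-25 after reconstitution and fill the chamber with dye-free buffer.

I also need a lane of identically loaded, channel-free vesicles. In suspension, their apparent rate is around half the free dye's 9 ns⁻¹. I expect the same on glass, where it could pass for a channel effect.

With 400 nm excitation and a 470 nm filter, I'll reconvolve the early decay with the microscope's response and let the rate move from a guess of 5 ns⁻¹.

Can I count on this working? Not unconditionally. It holds whichever of the suspected causes, membrane or internal solution, is real, but my detector has to resolve decays of 100–200 ps. I'll test it on dilute dye in water and correct the response or fit if that falls well short of 9 ns⁻¹. After that, the channel-free lane sets my baseline.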